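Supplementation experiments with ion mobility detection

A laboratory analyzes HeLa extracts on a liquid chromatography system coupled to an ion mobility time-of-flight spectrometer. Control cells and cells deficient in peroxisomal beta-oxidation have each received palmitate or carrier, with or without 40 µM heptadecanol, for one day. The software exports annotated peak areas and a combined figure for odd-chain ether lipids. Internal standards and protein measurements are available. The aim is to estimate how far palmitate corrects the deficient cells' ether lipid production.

Work from individual peaks and keep phosphatidylethanolamine (PE) apart from phosphatidylcholine (PC). Palmitate brings ether PE labeling in deficient cells close to normal but does not raise their ether PC. In controls, it substantially reduces ether PC labeling and only slightly reduces ether PE. However well the instrument resolves the lipids, combining them understates fold recovery and depresses the reference.

Take PE(O-39:7) as the main marker and PC(O-37:4) as a secondary one, after confirming that both are plentiful and increase during labeling. Using PE(14:0/14:0) or PC(14:0/14:0) as appropriate, calculate abundance as (marker area / standard area) × standard amount / mg protein. Subtract the abundance in matching cultures without heptadecanol to obtain net synthesis in arbitrary units.

Correction is shown by a rise in the deficient cells' PE marker. Assess its extent against both carrier-treated and palmitate-treated controls, and confirm that other labeled ether PEs behave similarly. Evidence for the divergence covers only one dose and duration in HeLa cells, so examine both classes afresh in other systems.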